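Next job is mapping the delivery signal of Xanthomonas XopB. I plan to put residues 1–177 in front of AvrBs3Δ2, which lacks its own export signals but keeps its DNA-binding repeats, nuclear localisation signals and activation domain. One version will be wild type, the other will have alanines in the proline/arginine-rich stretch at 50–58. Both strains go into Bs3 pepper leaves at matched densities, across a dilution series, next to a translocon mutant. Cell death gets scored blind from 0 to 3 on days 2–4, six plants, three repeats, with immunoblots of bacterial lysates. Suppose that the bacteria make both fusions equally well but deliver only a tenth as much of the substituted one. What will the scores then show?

The reporter amplifies its signal: a little AvrBs3Δ2 in the nucleus switches on Bs3, and once the tissue has collapsed the score cannot rise further. Could that hide a tenfold drop in delivery? It could with one dense inoculum scored late, but the dilution series takes both strains down to where delivery is limiting, and daily scoring picks up delays. Near that threshold, a tenth as much protein should activate Bs3 in fewer cells, or more slowly. Equal bands on the blots will exclude poorer production as the cause.

The displacement need not be exactly tenfold, since fewer bacteria and less protein per bacterium are not equivalent, and the scores are only ranks.

I expect the translocon mutant to stay at 0, and both fusions may reach 3 at the highest density by day 4. The substituted fusion will give later, weaker cell death, most clearly at intermediate densities and on days 2–3, and will stop giving a response at dilutions where the wild type still does.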